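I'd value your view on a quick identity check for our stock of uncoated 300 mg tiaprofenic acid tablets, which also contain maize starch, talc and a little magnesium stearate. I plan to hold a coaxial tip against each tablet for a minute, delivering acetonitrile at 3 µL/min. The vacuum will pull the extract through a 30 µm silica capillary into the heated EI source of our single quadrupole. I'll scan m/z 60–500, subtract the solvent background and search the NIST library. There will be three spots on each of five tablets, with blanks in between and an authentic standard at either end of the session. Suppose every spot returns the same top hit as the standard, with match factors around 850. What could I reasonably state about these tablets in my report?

With no chromatography, everything that dissolves and vaporises contributes to one spectrum, so my first thought is whether the excipients could add enough ions to mislead the search. Starch and talc are essentially insoluble in acetonitrile and aren't volatile. Magnesium stearate is poorly soluble and typically makes up only about 1% of a tablet. A trace of fatty acid might give small peaks at m/z 73, 256 or 284, but you have 300 mg of a readily extracted drug, probably around half the tablet's mass or more, with no coating in the way. The drug will dominate the spectrum, so the excipients won't change the identification.

Then there's the strength of the match. Around 850 is good for a background-subtracted spectrum from direct introduction, and your range covers the molecular mass of 260 and the useful fragments, including benzoyl at m/z 105 and phenyl at 77. The authentic standard adds more weight than the score alone, because it passes through the same capillary and hot source and undergoes the same fragmentation. Clean blanks exclude carryover, the bracketing standards show that the instrument behaved consistently, and fifteen agreeing spots show that the result is repeatable across the tablets sampled.

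So you can reasonably report a positive qualitative identification, which is what you set out to obtain. With the blanks clean, I'd write:

"Tiaprofenic acid was identified in all five tablets tested by direct surface extraction with EI mass spectrometry. All fifteen spectra, three per tablet, returned the same top NIST library match as an authentic tiaprofenic acid standard run before and after the samples, with match factors of approximately 850. Intervening blanks showed no carryover. The test addressed the identity of the active ingredient; content and purity were not measured."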